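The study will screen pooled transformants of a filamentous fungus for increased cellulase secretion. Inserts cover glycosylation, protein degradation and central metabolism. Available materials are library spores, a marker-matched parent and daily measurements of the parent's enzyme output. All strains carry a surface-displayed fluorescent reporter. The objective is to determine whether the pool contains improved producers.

The primary comparison will use mycelium harvested once secretion rises strongly, provisionally after 72 hours of induction. Library and parent will be digested identically into protoplasts, which fit the sorter and can retain usable reporter signal. Cells exceeding the parental fluorescence range will be recovered and assayed for secreted enzyme.

Overlap among young germlings will not count as a negative result, because the targeted processes probably constrain output only during heavy secretion. That explanation remains unproven, so overlap at 72 hours will prompt a later harvest before the library is rejected.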